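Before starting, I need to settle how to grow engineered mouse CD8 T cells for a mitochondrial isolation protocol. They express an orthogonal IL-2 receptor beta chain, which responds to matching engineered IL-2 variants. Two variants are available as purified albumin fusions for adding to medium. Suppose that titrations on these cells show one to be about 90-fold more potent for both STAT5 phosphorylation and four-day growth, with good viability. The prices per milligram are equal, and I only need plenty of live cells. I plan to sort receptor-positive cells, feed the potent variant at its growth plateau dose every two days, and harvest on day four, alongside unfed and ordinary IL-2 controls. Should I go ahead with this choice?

The potent variant looks like the obvious buy, so what could make it the wrong one? A signalling advantage might fail to become a growth advantage, because brief STAT5 phosphorylation says little about days of ligand consumption. But my titrations show the same 90-fold advantage in four-day growth, on these cells, with good viability. That is the outcome and the duration I need, and it also answers any worry that the albumin fusion spoils activity.

What about selectivity? I know that engineered IL-2 variants can retain some activity on the ordinary receptor, and the more potent one might be leakier. That would matter in a mouse or a mixed culture where I wanted to stimulate only engineered cells. Here I am sorting receptor-positive cells and making no claim about which receptor drives them. A little growth through the native receptor would still give me usable cells.

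Could strong stimulation change the mitochondria? IL-2 signalling does affect T cell metabolism and differentiation, so I would care if I were studying resting mitochondrial physiology. I only need live starting material, though. Besides, greater potency means reaching the plateau with less protein, and does not necessarily mean a stronger signal once there.

Might the cytokine run out between feeds, or the weaker variant yield more at saturation? Feeding every two days at a plateau dose is ordinary practice for these cells, and nothing in the stated results suggests a higher ceiling for the weaker one. Overstimulation followed by death also finds no support in the viability over the same four days. The unfed and ordinary IL-2 controls will already tell me whether a poor harvest points to the reagent or the cells.

At equal prices per milligram, I should get comparable growth for roughly a ninetieth of the cytokine cost, and none of my objections holds up for this purpose. I am confident enough to go ahead unchanged: sort the cells, feed the potent variant at its plateau dose every two days alongside the planned controls, and harvest on day four.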